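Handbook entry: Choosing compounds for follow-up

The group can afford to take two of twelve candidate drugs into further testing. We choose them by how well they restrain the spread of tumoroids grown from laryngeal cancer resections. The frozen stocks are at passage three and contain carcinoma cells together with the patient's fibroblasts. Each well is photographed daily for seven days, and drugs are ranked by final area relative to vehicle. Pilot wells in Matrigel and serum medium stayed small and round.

A ranking requires controls that invade while their gel stays intact.

1. Use pure Matrigel at 4 mg/mL. Adding collagen I for invasion lets fibroblasts contract and destroy the gel in about five days, and the shrinkage can make an inactive drug look effective.
2. Collect DMEM/F12 with 10% fetal bovine serum from cancer-associated fibroblasts at 80–90% confluence. Centrifuge, filter at 0.22 µm and freeze one pool at −80°C, so that all plates match.
3. Feed with this pool mixed 1:1 with complete Endothelial Cell Growth Medium 2. The mixture drives invasion and sustains fibroblasts.
4. Set 30 µL of gel per well of a 96-well plate for two hours, then spot 5,000 cells in 5 µL on top. Dispersed cells grow slowly.
5. Follow untreated wells from every isolate through day seven, checking for retraction and fibroblasts on the plastic. The recipe rests on few cultures, so this check is essential.
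6. Rank only against intact controls. Report perimeter²/(4π × area) alongside area, because it captures irregular outgrowth that size alone misses.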